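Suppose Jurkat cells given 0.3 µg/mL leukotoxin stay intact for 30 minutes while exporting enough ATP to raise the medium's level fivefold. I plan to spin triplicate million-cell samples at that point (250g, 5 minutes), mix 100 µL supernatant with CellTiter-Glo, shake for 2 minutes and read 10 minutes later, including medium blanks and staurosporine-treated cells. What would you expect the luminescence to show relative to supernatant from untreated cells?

Your ATP starts in the cytosol, at very roughly a nanomole per million cells, and only a small share needs to leave to raise the medium's level fivefold. That makes rupture worth considering, since luciferase can't tell spilled ATP from exported ATP, and lysis of a few percent of cells could give a similar rise. But you've stipulated intact cells, and 250g is gentle, so rupture shouldn't contribute much. You would need a parallel dye exclusion measurement only to demonstrate that integrity to someone else.

Once outside, ATP can be hydrolysed by cell surface or serum enzymes. Over a short spin the loss should be modest and similar in proportion across tubes, so it largely cancels. The pellet then keeps the intracellular pool, provided you leave it undisturbed. CellTiter-Glo lyses any cells you carry over, and even 1% could rival the baseline and shrink the ratio, but Jurkat cells pellet well and drawing from the top should keep carryover below that. In the well, the reagent inhibits ATPases and gives a glow lasting hours, so your ten-minute wait is fine.

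I'd expect the leukotoxin supernatant to be clearly brighter, about five times the untreated value after subtracting the medium blank, or a little less if handling adds background ATP to both. Staurosporine should also raise the signal once apoptosis is under way, though that usually takes a few hours, so a weak response at 30 minutes wouldn't mean the assay had failed.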